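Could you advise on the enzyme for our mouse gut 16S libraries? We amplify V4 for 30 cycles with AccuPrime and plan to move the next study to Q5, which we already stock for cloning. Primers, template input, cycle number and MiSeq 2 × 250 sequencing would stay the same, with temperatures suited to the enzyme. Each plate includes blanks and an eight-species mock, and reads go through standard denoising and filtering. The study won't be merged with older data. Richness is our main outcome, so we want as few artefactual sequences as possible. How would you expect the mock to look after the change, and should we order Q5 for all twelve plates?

Q5 should make fewer base substitutions than AccuPrime, but those are the errors your pipeline already handles best. Most are scattered, rare variants that denoising folds back into their parent sequence, and overlapping reads across V4 remove much of the sequencer's contribution. The gain in reported richness accuracy may therefore be small.

Chimeras are a different matter. They form when an incompletely extended product primes on another template, especially late in amplification, and thirty cycles on bacteria-rich gut DNA gives them ample opportunity. High copying fidelity does not protect against this. Their frequency depends on the enzyme, buffer and how early the reaction plateaus, and an efficient proofreading enzyme can produce more of them under the same input and cycle number. A recurring chimera looks like a real sequence to the denoiser, and chimera filtering misses some, particularly those with closely related parents. Each survivor adds to your main outcome.

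So I would expect the mock to show all eight species and fewer substitution errors, with a real risk of more chimeras and as many or more spurious variants after filtering. I can't give you the net direction from a fidelity rating.

Comparability with older data is irrelevant here, and the blanks cover reagent contamination. They cannot reveal chimeras, though, and the mock on each plate would warn you only after you had committed the libraries.

Hold the twelve-plate order and use your cloning stock for one small comparison. Amplify the mock and a few gut extracts in triplicate with both enzymes under the planned conditions, then process them identically at equal read depth. Count the unexpected mock variants that survive filtering, allowing for genuine differences among 16S copies, and compare chimera fractions in the gut samples, which offer more possible parents. If Q5 matches or beats AccuPrime on both, order it. If it is worse on either, stay with AccuPrime.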